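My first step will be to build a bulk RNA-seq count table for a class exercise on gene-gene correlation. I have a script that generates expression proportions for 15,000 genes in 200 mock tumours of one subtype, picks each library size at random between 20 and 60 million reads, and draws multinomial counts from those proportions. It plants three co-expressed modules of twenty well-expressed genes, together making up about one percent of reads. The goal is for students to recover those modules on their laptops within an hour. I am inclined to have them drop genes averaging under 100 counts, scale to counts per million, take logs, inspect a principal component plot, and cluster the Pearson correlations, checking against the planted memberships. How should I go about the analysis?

Library size varies threefold, so could depth make every gene correlate with every other? In raw counts it would, but dividing by each library's total removes that shared factor. Because depth is drawn at random, independently of the proportions, it carries no module signal. Shallower libraries will just be somewhat noisier.

Does that noise survive the filter? A gene averaging 100 counts has about fifty in the smallest library, giving sampling noise of roughly fourteen percent and essentially no chance of a zero from sampling alone. Logs should therefore behave well. The average gene receives around 2,700 reads, so the well-expressed module genes should pass easily, with counting noise of only a few percent.

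Might scaling to a fixed total create false correlations? When a module rises, all other proportions must fall. Yet the modules together hold only one percent of reads, so even doubling all three at once would lower the others by about one percent. That is below their typical counting noise and far too small to make a convincing extra module. With one subtype, there is also no planted group difference to dominate the correlations or the principal component plot.

What about chance matches among so many genes? With 200 tumours, an unrelated pair has a correlation with a standard deviation near 0.07. Among at most 112 million pairs, the extremes should reach about 0.4, but these will be scattered pairs. A module has 190 pairs that all correlate together, so any reasonably strong planted signal should stand out. Can laptops handle that many? The full matrix takes 1.8 gigabytes at most, and even with working copies, a typical current machine should cluster it in minutes.

The proposed analysis suits these data, and I am fairly confident that students will recover the modules within the hour. I would run it as planned: filter, scale to counts per million, take logs, inspect the principal components, cluster the Pearson correlations and compare with the planted memberships.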